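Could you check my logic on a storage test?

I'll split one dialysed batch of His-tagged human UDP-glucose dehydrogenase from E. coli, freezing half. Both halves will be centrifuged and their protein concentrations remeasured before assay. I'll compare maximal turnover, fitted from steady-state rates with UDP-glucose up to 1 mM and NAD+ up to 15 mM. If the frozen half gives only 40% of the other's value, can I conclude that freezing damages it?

Protein lost as precipitate would be most people's first concern, but remeasuring the concentrations covers that.

A subtler issue is that an untreated reference can arrive already affected by something from its source. This enzyme leaves E. coli holding the inhibitor UDP-4-keto-xylose, and dialysis won't release it. It causes a lag and pushes apparent Km values upwards, so anyone measuring those must strip it with borate on the affinity column.

For it to fool you, it would have to shift the quantity you're comparing. Maximal turnover changes little with this contaminant, and you're fitting exactly that, using steady-state rates and ample substrate. It couldn't account for a 60% loss.

Use your batch as it is. Assay both halves side by side in replicate, and if the drop holds, conclude that this freezing procedure costs activity.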